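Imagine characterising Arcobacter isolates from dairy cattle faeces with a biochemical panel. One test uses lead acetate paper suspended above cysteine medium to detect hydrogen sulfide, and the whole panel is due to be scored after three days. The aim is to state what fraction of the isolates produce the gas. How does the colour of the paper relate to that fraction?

Paper darkens once enough hydrogen sulfide has reached it to form visible lead sulfide. Call the time this takes T. A three-day reading counts isolates with T ≤ 3 days, and pools all later producers with non-producers.

That pooling matters in Campylobacter fetus subsp. venerealis, where some biovar intermedius isolates are negative at three days and most of those turn positive by five. For Arcobacter, this is grounds for checking the timing.

Take N isolates of confirmed identity that grow in the medium. Count the a positives on day three, reincubate the negatives, and count the b additional positives on day five. The early estimate is a/N and the later one is (a + b)/N, so b/N measures what stopping early would miss.

Attributing b to the isolates requires a blank and a known non-producer to stay white for five days while a known producer blackens. Otherwise, check purity and reagents. The transporter PCR used for remaining C. fetus negatives would need separate validation here.

Run this test for five days and report (a + b)/N as the fraction with detectable production, with a/N beside it.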